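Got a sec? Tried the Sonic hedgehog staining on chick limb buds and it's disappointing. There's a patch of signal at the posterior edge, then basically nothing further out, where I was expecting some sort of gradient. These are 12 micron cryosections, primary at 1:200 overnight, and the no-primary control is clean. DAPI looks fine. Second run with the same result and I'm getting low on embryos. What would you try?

Your staining may well be working. Shh is made in the posterior mesenchyme, and standard immunofluorescence usually shows those producing cells and little else. The protein further out is scarce, extracellular and easily lost, so I wouldn't spend more embryos repeating the same protocol.

I'd work through these in order, using spare sections where possible:

1. Check that the patch is real. It should be in posterior mesenchyme at roughly HH20 to 26, and the notochord and floor plate should stain on trunk sections from the same embryos. Your no-primary control doesn't establish the antibody's specificity.

2. Reimage your existing slides, since settings that suit the source can hide a faint tail. Take a second, longer exposure, letting the patch saturate, and plot intensity from posterior to anterior in a wide strip. Compare against anterior mesenchyme and the control at identical settings. Make sure the sections span that axis, because an oblique cut can miss the tail.

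3. If that's flat, try tyramide amplification. Quench endogenous peroxidase, test the primary at 1:200, 1:1,000 and 1:5,000, and include an amplified no-primary control. A real tail should fade with distance, whereas background lifts everything.

4. If the floor plate is weak too, suspect fixation. On the next few embryos, try 4% paraformaldehyde for one to two hours at 4°C, and keep detergent low during staining. If you're using 5E1, avoid heat retrieval, as it recognises folded protein.

If what you need is the range of signalling, I'd go straight to in situ hybridisation or HCR for PTCH1, with SHH on the same or adjacent sections. PTCH1 is a direct target and should give a graded domain extending beyond the source. It's also the best fallback if amplification fails, though it reports the response rather than the protein itself.

To stretch your embryos, collect alternate sections across several slides so that one bud covers every condition, and save the opposite bud for the in situ.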